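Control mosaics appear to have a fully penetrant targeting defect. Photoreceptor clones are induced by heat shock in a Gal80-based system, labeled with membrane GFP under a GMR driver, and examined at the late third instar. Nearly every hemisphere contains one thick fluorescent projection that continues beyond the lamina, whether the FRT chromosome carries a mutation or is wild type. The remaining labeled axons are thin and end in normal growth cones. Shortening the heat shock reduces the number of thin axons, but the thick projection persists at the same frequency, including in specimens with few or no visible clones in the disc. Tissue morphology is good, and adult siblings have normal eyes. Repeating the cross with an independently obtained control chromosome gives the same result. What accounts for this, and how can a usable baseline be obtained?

The thick projection is almost certainly Bolwig's nerve, a normal structure. This bundle of about twelve larval photoreceptor axons starts near the mouth hooks, crosses the eye-antennal disc and passes through the optic stalk to the larval optic neuropil, beyond the lamina.

These neurons form in the embryo, express GMR drivers and can be GFP-positive despite Tub-Gal80, which explains one projection per hemisphere regardless of genotype or heat shock. Why they escape repression is unclear, but it does not mean Gal80 has failed in the disc.

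To confirm, follow the projection backward in a preparation with the mouthparts attached. It should continue anterior to the morphogenetic furrow and reach Bolwig's organ. Unshocked larvae of the same genotype, or larvae lacking FLP, should show it too.

Your existing images can probably supply the baseline:

- Exclude the nerve by its route, using the same rule for every genotype. Thickness alone is unsafe because mutant axons can bundle.
- Score blind, counting only axons from labeled disc clones and omitting specimens without clones.
- Compare similar stages and clone sizes, remembering that R7 and R8 normally pass through the lamina.

If the nerve obscures the region you need, counterstain with anti-Chaoptin (24B10) for landmarks and inspect individual optical sections. To test specifically for R1 to R6 overshoot, add Ro-tau-lacZ, which marks the R2 to R5 subset that should stop in the lamina. It also labels Bolwig's nerve, so a double-labeled bundle does not establish mistargeting. A few R2 to R5 axons near the nerve pass the lamina even in wild type.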